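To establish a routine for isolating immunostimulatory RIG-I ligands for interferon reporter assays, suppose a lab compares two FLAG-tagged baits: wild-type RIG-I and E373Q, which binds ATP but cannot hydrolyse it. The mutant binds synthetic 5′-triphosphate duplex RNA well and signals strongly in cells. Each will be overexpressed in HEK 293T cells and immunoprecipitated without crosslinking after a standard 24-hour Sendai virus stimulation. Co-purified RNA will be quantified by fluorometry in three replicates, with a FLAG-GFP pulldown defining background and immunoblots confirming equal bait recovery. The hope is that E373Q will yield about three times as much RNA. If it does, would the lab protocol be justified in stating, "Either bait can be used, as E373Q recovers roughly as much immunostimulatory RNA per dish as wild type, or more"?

The claim concerns immunostimulatory RNA per dish, while fluorometry gives me total RNA mass. FLAG-GFP accounts for sticking to the beads and tag, the immunoblots rule out unequal bait recovery, and three replicates should resolve a threefold difference. So I could believe the extra RNA is bound to RIG-I. But is it the same kind of RNA?

E373Q binds triphosphate duplexes well, so I am not worried that it has lost ligand recognition. That test offers no competing RNA, though. In cells, ATP hydrolysis helps RIG-I release unsuitable duplexes. A mutant that binds ATP without hydrolysing it should linger on abundant host RNA, including structured ribosomal RNA, which would probably stimulate a wild-type reporter poorly once purified. FLAG-GFP would not reveal this, because the binding depends on RIG-I.

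Does the strong signalling reassure me? No, because being trapped on host RNA could itself make the mutant signal. If that starts before infection, it could also restrict Sendai replication and reduce the viral ligand available.

Could a threefold margin still cover the modest wording "roughly as much"? If, for illustration, active ligand made up 30% of the wild-type RNA and 2% of the mutant RNA, three times the mass would contain only a fifth as much ligand. The mutant might instead retain viral RNA better during washing, but mass cannot tell me which has happened.

I would not put that sentence in the protocol on this evidence. I would keep wild type as the bait and titrate both eluates in the interferon reporter assay as equal dish equivalents, admitting E373Q as an alternative only if its activity per dish is comparable or higher.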